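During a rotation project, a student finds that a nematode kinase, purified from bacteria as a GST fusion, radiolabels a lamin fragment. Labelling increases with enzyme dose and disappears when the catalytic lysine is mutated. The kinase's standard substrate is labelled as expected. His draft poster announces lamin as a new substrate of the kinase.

**1. GST stayed attached in every reaction. Why does that matter?**

Fusion preparations can phosphorylate proteins that the untagged kinase does not.

**2. Why don't his controls settle it?**

The standard substrate shows only that the enzyme works. The mutation abolishes genuine and tag-enabled labelling alike.

**3. What would settle it?**

He should compare cleaved, repurified kinase with mock-treated fusion on both substrates under matched, linear conditions. An unchanged lamin-to-standard ratio, after background subtraction, supports his claim in vitro. Losing only lamin labelling shows dependence on the tagged preparation.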